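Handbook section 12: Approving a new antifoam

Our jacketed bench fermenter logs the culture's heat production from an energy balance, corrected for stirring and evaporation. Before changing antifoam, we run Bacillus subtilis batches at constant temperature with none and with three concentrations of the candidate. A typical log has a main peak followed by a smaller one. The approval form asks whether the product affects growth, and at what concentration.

1. Integrate power P to obtain total heat H, and graph P against H. This removes delays and makes exponential growth linear.

2. Mark consecutive phases at peaks and shoulders, and assess every one. This matters most, because an additive can spare early growth yet disturb later metabolism. Never reset H or sum phases. Omit transitions and stress tails, where heat may not follow biomass.

3. Model each phase as P = r0·H·(H0 − H)/(H0 − H + Hf), with maximal rate r0, exhaustion heat H0 and half-saturation constant Hf. A single growth rate would hide offsetting changes in r0 and Hf. For a sizeable inoculum, add its heat equivalent to the leading H.

4. Locate the peak (Hm, Pm) and try values of s between 0.5 and 1, using H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Keep the smallest residuals. Repeat with nearby peak coordinates, since noise blurs the summit.

5. Validate before interpreting. Residual standard deviation should be below about 1.5% of Pm, and the first phase's starting slope should match r0·H0/(H0 + Hf). Vary the range and peak height to expose instability. Near s = 0.5, rate and affinity are inseparable. Leave phases peaking before H0/2 unfitted.

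6. Calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control, so that matching phases are compared at one nutrient level.

7. Plot y against x in dose order, starting from the control at (0.5, 0.5). A vertical drop means a lower maximal rate, travel toward the origin means weaker apparent affinity, sideways travel means compensation, and y above 0.5 means stimulation.

8. Enter both coordinates per phase on the form, naming the phase and quantity behind any IC50. They establish no mechanism. Support for this analysis comes from limited work on metals, so repeat the control to learn our fermenter's scatter.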